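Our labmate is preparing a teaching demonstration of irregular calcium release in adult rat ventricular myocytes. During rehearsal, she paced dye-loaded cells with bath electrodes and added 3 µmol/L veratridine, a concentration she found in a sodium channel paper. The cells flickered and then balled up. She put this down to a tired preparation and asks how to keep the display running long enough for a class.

Retitrate veratridine from the low nanomolar range. Paced, intact cells can gain sodium and calcium beat after beat, so channel studies may suggest a hundredfold more than is needed. Her cells probably suffered irreversible overload.

About 20 nmol/L can disturb mouse cells, although the evidence is slim and rats need their own titration. She should begin around there, wait several minutes, and tally flashes between stimuli over 50 uninterrupted seconds. Regular beating calls for a small increase, and progressive shortening calls for a decrease. The right dose sustains extra flashes throughout the demonstration without hypercontracture.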